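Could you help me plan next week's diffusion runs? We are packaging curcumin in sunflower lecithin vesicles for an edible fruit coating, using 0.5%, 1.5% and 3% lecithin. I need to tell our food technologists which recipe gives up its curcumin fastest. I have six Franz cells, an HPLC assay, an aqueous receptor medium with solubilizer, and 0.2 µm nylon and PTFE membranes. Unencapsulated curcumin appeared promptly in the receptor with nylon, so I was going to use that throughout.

Allow extra days, because each recipe needs testing on both membranes. Lecithin vesicles can lodge on a material that passes free curcumin readily, making a fast recipe look severalfold slower. Even a wide separation from the solution curve would therefore prove little.

First, soak both membranes in receptor medium and confirm wetting. Your aqueous medium may not wet hydrophobic PTFE, in which case substitute a hydrophilic candidate.

Next, schedule roughly six eight-hour runs per recipe and membrane, starting with 3% lecithin. Add a curcumin solution matched for solvent and concentration.

For each cell, plot sampling-corrected cumulative release per area against √time. Record the linear slope as rate and the squared horizontal intercept as lag. Measure trapped curcumin by sonicating the cut-up membrane in ethanol for 15 minutes.

Then compare between-membrane rate ratios, with confidence intervals, across recipes. Drifting ratios or swapped rankings implicate a membrane. Abandon one showing slower transfer, longer delays and more trapped curcumin together. No universal cutoffs exist, so favor consistently short lags and low retention, and assay receptor lipid to check for vesicle passage.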